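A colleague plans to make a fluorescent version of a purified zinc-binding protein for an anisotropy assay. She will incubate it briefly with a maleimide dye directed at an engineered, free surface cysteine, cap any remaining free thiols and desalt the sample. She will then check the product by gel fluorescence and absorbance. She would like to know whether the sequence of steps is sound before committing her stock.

Her order is right. The case for adding the blocker N-ethylmaleimide (NEM) during labelling comes from different chemistry, in which rabeprazole azide forms a disulfide at the zinc site of purified DENR–MCTS1. Those zinc-bound cysteines largely withstand NEM, and capping the free ones appears to help by keeping them from exchanging with the label.

Although her protein also contains zinc, she is aiming a maleimide at a free surface cysteine. NEM is itself a maleimide and would react readily with that same residue. Added beforehand it would cap her target, and added simultaneously it would compete with the dye. Her dye also attaches through a thioether, so there is no disulfide-linked label for neighbouring thiols to exchange with.

There is consequently no reason to spend protein comparing early and late blocking. The gel will show whether the dye is attached to the protein, and absorbance after desalting will give the degree of labelling. She should go ahead as written, with dye first, a brief cap second and desalting last.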